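Even a lean cyclist has a few millimetres of fat over the thigh muscle. An optical oxygen probe samples that layer at both its short and its long detector spacing. The two readings can therefore match while both probably understate how far muscle oxygen falls.

A fruit fly may become immobile under either of two methods for disabling a gene, although flies born without the gene move normally. Many injuries make flies sick, so the methods possibly cause separate artifacts with one appearance. In both examples, the confirming test is open to the same kind of error as the first.

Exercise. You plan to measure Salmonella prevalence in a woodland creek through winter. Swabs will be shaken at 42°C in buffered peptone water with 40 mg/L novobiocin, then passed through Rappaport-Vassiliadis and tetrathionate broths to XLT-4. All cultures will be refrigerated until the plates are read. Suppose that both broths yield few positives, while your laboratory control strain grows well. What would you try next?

Solution. These results are not independent, and a common obstacle would depress both. Selective broth lies on each route as fat lies in each light path, and absent growth, like a sick fly, has several explanations. You could wrongly conclude that Salmonella leaves the creek in winter. A healthy control says little about cells from the creek.

Return to the refrigerated pre-enrichments and streak them directly onto XLT-4. This can recover surface-water Salmonella that both broths miss, possibly because stressed cells cannot endure them. Incubate at 37°C, examine at 24 and 48 hours, and purify up to three suspects for agglutination or PCR. Count any confirmed isolate as a positive. Thereafter, streak on transfer day alongside both broths, reserving "not detected" for swabs negative by every route.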